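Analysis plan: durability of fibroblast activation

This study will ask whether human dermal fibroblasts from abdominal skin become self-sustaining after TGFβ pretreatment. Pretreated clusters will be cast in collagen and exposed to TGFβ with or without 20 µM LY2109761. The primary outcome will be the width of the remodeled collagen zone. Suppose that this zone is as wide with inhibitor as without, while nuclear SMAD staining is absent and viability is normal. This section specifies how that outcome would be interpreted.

Remodeling by these clusters does not fall steadily as LY2109761 rises. It is suppressed at 2 µM, returns above about 10 µM, and at 20 µM is induced by the compound through MEK–ERK, whether or not TGFβ is supplied. SMAD silence and viability hold at both 2 and 20 µM. The supposed outcome would therefore not demonstrate self-sustaining activation.

The design will accordingly be extended to a threefold series running from 20 µM to less than 1 µM, crossed with the presence or absence of TGFβ. Inhibitor will precede cytokine by 90 minutes, DMSO will be uniform and at most 0.2%, and zones will be measured at 72 hours.

Each concentration will be contrasted with its vehicle control, without pooling doses or forcing a steadily declining curve. Narrowing that disappears at higher concentrations will be reported as rebound. Widening with inhibitor alone will be reported as drug stimulation. If nothing suppresses, we will verify SMAD blockade and broaden the range. The primary test of receptor dependence will use the dose nearest 2 µM.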